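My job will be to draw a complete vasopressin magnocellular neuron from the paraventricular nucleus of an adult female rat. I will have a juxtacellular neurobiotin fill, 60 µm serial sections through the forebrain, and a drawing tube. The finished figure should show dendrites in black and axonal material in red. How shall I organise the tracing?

Choosing a pen means naming a thing when I have seen only its beginning. Early names come mostly from expectation, and once the expected single example has turned up, nobody examines the other candidates. I would probably give the red pen to the first lateral beaded fiber and ink everything else black. Yet this kind of neuron can have up to four axon-like processes, sometimes sharing an origin, and a medial one can run among the dendrites before descending beside the third ventricle. My figure could erase a projection.

So everything starts in pencil. I will number the processes leaving the soma and proximal dendrites at 100× and color each only when I know its whole course. I will screen alternate sections outward until label ends, then process those between. A disappearance at the fornix, stria medullaris or internal capsule means searching farther along, and dashing in any inferred link. Red goes to pituitary-bound axons, their collaterals, and independent fibers that run far without tapering or form extensive fine beaded branches, each group counted separately. Short beaded twigs on dendrites get a third color and their own tally.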